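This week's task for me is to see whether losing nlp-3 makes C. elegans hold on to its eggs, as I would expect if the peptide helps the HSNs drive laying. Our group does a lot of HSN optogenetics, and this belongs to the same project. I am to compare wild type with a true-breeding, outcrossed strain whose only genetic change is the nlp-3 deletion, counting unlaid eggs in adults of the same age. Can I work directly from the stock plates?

Seeing nlp-3 and HSNs together makes me think of the channelrhodopsin problem. Some animals homozygous for the integrant wzIs30 develop abnormal HSNs, while heterozygotes look normal, and HSN-expressed transgenes seem to cause similar defects in nlp-3 mutants. All of that is bench lore without counts, but if I were using that integrant I would assay heterozygous cross progeny.

My mutant's only change is the deletion, though, and the control is wild type. Neither has a transgene. There is nothing to overexpress and no insertion to carry a linked recessive mutation, so neither proposed cause applies. The ordinary comparison of homozygous stocks answers my question.

I will grow both strains side by side at 20°C and pick late L4 hermaphrodites from the stock plates. Thirty hours later I will dissolve each adult in its own drop of dilute bleach and count the eggs left behind. If the mutants hold more, I will report that loss of nlp-3 causes egg retention.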